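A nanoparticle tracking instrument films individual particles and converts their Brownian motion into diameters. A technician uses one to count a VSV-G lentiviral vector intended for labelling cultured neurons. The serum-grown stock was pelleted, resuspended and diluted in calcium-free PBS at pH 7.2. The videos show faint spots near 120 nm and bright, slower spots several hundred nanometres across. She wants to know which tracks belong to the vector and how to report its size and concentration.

Begin with what a track measures. In two dimensions, mean squared displacement equals 4Dt, where D is the diffusion coefficient and t is elapsed time. Diameter follows from d = kT/(3πηD), with Boltzmann's constant k, temperature T and viscosity η. Virions stuck together therefore produce one slow track. Discarding it, or counting it as one virion, undercounts the vector.

Next, consider what controls sticking. Serum proteins disperse these virions, and purification removes them, permitting clusters near 400-500 nm even in neutral, calcium-free buffer. Diluting in PBS lowers serum and virus together, leaving their ratio unchanged. Clusters can therefore survive dilution. The informative experiment raises serum per virion, and the procedure follows from that.

1. Record the sample, diluent and identically processed mock with fixed camera settings. Filter only the buffer.
2. Divide the concentration of large objects by that of virion-sized objects. This count ratio is not interchangeable with the intensity ratio from dynamic light scattering.
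3. Titrate serum from 0 to 10% at several vector dilutions, counting carryover and holding pH below 7.4. Dilute equally for tracking, with matched serum blanks. Clusters should give way to small particles as serum per virion rises.
4. Serum adds small particles, which lowers the ratio by itself. Confirm dispersal with a 0.2 µm filter: dispersed vector passes, while clustered vector can leave about half its p24 capsid protein behind.
5. Verify that anti-VSV-G antibody and magnetic beads remove the large objects.
6. If a 200 nm population forms with serum and calcium above pH 7.4, test prevention with EDTA and include virus-free medium.

Report both populations and the buffer composition, labelling concentrations as objects per millilitre. The expected sizes come from one laboratory's light scattering work, so rely on these controls when applying them to tracking.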